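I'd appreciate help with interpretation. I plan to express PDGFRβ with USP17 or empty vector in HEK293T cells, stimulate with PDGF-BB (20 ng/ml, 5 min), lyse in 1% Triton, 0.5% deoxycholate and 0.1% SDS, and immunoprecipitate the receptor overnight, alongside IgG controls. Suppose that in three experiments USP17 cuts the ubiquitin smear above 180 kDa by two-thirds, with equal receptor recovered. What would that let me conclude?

A ubiquitin blot of an immunoprecipitate reports everything ubiquitinated that stays on the beads, so it is reasonable to ask whether the smear belongs to PDGFRβ or to a binding partner.

For a partner to explain your result, it would have to remain bound overnight in Triton, deoxycholate and SDS, run above 180 kDa, and carry at least two-thirds of the ubiquitin signal there. That is unlikely. Your buffer disrupts many signalling interactions, although it is not fully denaturing. The overexpressed receptor should be by far the most abundant large protein specifically captured, and it is heavily ubiquitinated within minutes of PDGF-BB addition. A smear extending upward from the mature receptor, at about 180–190 kDa, is just where its ubiquitinated forms should run. Associated proteins such as Cbl, at about 120 kDa, would need extensive modification to reach that region. Clean IgG lanes would cover nonspecific sticking to the beads, and equal recovery excludes simply having less receptor in the lane.

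You can therefore conclude that USP17 overexpression reproducibly lowers ubiquitination of PDGF-stimulated PDGFRβ in HEK293T cells, reducing the signal by about two-thirds at five minutes. That is consistent with USP17 removing ubiquitin from the receptor. If you later want to claim direct cleavage, a catalytically inactive mutant and an assay with purified enzyme would be the next steps, but the reduction in receptor ubiquitination stands on the experiment you describe.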